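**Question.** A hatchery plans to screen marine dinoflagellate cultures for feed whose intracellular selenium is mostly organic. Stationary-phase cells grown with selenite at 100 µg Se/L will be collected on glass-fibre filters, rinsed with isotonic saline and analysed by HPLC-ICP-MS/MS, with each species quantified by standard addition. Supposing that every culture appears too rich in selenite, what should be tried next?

**Model answer.** Signal distortion by sea salt is the obvious worry, but standard addition corrects for it.

More important is that a claim about interiors rests on extracting everything collected. Material merely adjoining an object is then added to its contents. In microscopy, similarly, a protein at the edge of a clathrin-coated membrane pit can be attributed to a different pit next door, because their images overlap.

Here the adjoining material is selenite on cell surfaces and in the wet filter. It depresses the organic percentage, so suitable cultures could be rejected.

The hatchery should change its harvest. Filters retain extra selenite even when well washed, so cells should be centrifuged, then washed three times in cold 0.6 M NaCl and 2.4 mM NaHCO₃ containing 25 mM sodium phosphate, pH 7.5. Phosphate takes off selenite that plain saline leaves and largely preserves the organic forms. Before rescreening, cell extracts from successive washes should show selenite settling to a floor and organic peaks staying level, since a clean rinse cannot establish that the cells are clean.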